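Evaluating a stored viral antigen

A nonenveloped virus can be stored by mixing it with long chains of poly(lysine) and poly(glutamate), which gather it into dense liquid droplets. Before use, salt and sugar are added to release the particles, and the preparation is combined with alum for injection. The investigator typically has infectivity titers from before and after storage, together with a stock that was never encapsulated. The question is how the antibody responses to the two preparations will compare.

Most people first check infectivity and, finding it restored, predict equal antibody responses. Some predict a gain because polycations can be adjuvants. The better prediction is less IgG than free virus gives, even without heating. Infectivity is a poor guide to immunogenicity: particles that cannot infect may still raise antibodies, and fully infectious ones may do so weakly.

Release leaves the polypeptides in the sample, so treat them as likely interference. They may cover dominant epitopes while sparing receptor-binding sites, or compete for alum. The release solution may also disturb adsorption. These mechanisms are unproven, and five steps help distinguish them.

1. Examine the material microscopically at injection concentration, because droplets can survive despite good titer recovery. Measure antigen in both droplets and surrounding liquid.
2. Compare antibody binding to released and free virus in solution at equal capsid concentration. Weaker binding suggests masking.
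3. Pellet the alum from each formulation and calculate adsorbed fraction = 1 − (supernatant antigen / total antigen). Include an alum-free blank, since droplets also sediment. Poorer adsorption with polypeptides suggests competition.
4. Before optimizing storage, immunize with unheated preparations of free virus in buffer, free virus in release solution, that mixture plus polypeptides, and coacervate-derived virus. Match antigen and alum doses, and add a polypeptide-only control. Successive comparisons estimate vehicle, polymer and encapsulation effects. If possible, repeat without alum, where a persisting deficit argues against alum interference alone.
5. Titrate serum IgG against native virus. Report the ratio of geometric mean titers, coacervate over free, and claim preservation only if its lower confidence bound exceeds a margin chosen beforehand.

If IgG falls short, try removing the polypeptides before adding alum, or using shorter or charge-patterned chains. These untested remedies need confirmation by immunization. The evidence is thin, so take the effect size from your pilot. It establishes neither lost protection nor the outcome with other adjuvants or intact coacervate depots.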